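A hasty reader takes a passed fit test as proof that a population expanded once. Yet a single-expansion model can pass even when DNA differences show two peaks. It simply dates the dominant peak, and the other possible event disappears.

Models of animal movement likewise obey their assumptions. If they allow almost no extreme noise, an odd video frame must be explained as new behaviour, and sustained bouts fragment. In each case, the estimates pay for a restriction nobody tested.

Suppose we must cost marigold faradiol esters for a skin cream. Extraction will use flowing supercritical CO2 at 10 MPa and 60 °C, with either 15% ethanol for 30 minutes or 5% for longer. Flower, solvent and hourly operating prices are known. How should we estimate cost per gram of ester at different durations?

Costing requires a yield model spanning two conditions, and anything wrongly made common to both will bias the remaining terms. A common plateau, like the single expansion, excludes an alternative. Unreleased ester becomes slow ester, and the long run looks too cheap per gram.

Reducing ethanol can lower the plateau itself. For illustration, a weaker run giving 15% of the stronger yield, and already flat, reaches only about 17% when doubled. Results vary among laboratories, however, and some weaker runs nearly catch up. Therefore collect timed fractions under both conditions for at least an hour, covering every duration to be costed. Fit separate plateaus and rates, and divide each option's cost by the yield from its own curve.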